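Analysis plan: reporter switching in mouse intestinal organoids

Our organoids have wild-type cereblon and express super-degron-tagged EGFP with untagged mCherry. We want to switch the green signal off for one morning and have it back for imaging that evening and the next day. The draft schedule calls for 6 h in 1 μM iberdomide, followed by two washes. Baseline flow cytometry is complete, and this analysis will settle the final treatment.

In mouse cell lines, iberdomide dose determines whether recovery lasts. After 0.1–1 μM, tagged EGFP rises 3 h after washout but drops by 6 h, even with another wash. About 10 nM depletes nearly as quickly and allows roughly 70% recovery from 3 h through 24 h.

Because organoids may differ, we will replace 1 μM with 1, 3, 10 and 30 nM. We will measure background-subtracted EGFP/mCherry relative to vehicle at 0, 3, 6 and 24 h after washout, adopting the lowest adequately depleting dose whose later values stay near or above its 3 h value.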